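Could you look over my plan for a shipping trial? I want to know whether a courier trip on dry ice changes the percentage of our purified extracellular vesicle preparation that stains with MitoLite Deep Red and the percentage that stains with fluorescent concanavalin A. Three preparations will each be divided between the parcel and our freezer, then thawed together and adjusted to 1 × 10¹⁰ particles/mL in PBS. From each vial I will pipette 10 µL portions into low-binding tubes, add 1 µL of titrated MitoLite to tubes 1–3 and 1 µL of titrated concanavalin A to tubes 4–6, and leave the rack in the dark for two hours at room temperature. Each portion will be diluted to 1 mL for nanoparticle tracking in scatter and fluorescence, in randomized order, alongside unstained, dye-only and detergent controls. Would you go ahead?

Most of the handling affects both arms equally. Evaporation from 10 µL portions should be small in closed tubes, any solvent in the MitoLite reaches shipped and stored vesicles alike, and randomizing spreads out instrument drift. Your dye-only and detergent controls address fluorescent particles that are not vesicles.

Only the shipped vials, however, will sit in carbon dioxide. Ordinary caps can leak at dry ice temperature, letting gas collect above the frozen sample and dissolve as it thaws. A small volume of PBS could then fall by a pH unit or more, and thawing the vials together would not prevent it. Concanavalin A binding depends on pH, and MitoLite uptake may too, so you risk reading a difference in staining conditions as damage in transit. A large dilution into fresh PBS would largely restore the pH, but a small one might not, and neither would necessarily undo aggregation at thawing. The final dilution to 1 mL comes after staining, and none of your controls would identify the cause. I cannot tell how much your vials will leak, but all three preparations could shift together and look convincing.

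I would go ahead once you have added a venting step. While the samples are still frozen and away from the dry ice, open the vials from both arms, flush each headspace gently with air or nitrogen, and recap before thawing. Then spot a few microlitres from each onto narrow-range pH paper, after thawing and again after adjusting the concentration. If the pairs agree within about 0.3 units, you can reasonably attribute a staining difference to the journey. If the shipped vials remain more acidic, the result may reflect carbon dioxide entry and should be reported as specific to that packaging.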